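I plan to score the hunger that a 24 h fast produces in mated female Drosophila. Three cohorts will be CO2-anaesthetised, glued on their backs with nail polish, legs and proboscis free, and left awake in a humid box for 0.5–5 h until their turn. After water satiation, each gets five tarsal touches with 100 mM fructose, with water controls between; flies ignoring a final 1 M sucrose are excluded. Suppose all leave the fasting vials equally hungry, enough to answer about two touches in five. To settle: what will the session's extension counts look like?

Two responses in five is the sensitive middle of the scale, so any change in hunger after mounting will show. Could the wait itself cause one? Five hours lengthens the fast by about a fifth, and these hours are unlikely to be restful. Awake flies glued on their backs kick and struggle, spending fuel when fasting has already drained much of their glycogen. Humidity and water satiation deal with thirst but replace no energy. The sucrose check removes exhausted flies while keeping the extra-hungry ones, and repeating the schedule in three cohorts repeats the bias.

I should therefore mount in staggered batches, test after a short, fixed recovery, and record each fly's time on the slide. Fed flies mounted alongside would show how much responsiveness the procedure adds.

As planned, I expect counts near two in five for the earliest flies, rising with waiting time, while water responses stay low. The size of the rise needs measuring, but the session mean will probably exceed two and overstate the hunger produced by the 24 h fast.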